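Glance at a mutant bacterium's clumps in a flow chamber, and you might say that it still forms biofilm. But gentle flow leaves unattached cells lying there, and they stain too, so a severe defect looks mild.

Likewise, in membrane simulations, calcium ions at the depth of the lipid headgroups look bound, although some remain wrapped in water. You have to count direct contacts. Both measurements mistake being nearby for belonging.

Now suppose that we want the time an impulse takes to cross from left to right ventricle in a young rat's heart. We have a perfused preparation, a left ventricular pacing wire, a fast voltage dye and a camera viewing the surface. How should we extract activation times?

Each pixel gathers light from some depth. The thin right wall is our biofilm, and the septum behind it may supply the loose cells or unbound ions. In mice paced this way, right ventricular upstrokes often end with a slow phase, probably septal, which makes half-amplitude times about 2 ms late. In rats, we should suspect an exaggerated crossing time and check.

We can't flush away a septum, so we work with timing. Sample at 10 kHz and map which upstrokes have two phases. Time every pixel by its derivative peak on the first, fast rise. In mice that removes only about half the error, so before believing a small delay, compare it with the steepest downstrokes of unipolar electrograms from the same sites.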